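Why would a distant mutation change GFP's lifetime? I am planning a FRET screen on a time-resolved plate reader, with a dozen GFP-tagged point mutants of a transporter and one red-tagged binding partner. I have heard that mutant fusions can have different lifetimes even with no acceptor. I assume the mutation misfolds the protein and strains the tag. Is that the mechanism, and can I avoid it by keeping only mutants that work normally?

Most people would first check localization and activity, then use wild-type reference wells for every mutant that passes. That filter can miss the shift. The Y111A construct of GFP-tagged TGR5 reaches the membrane and signals normally, yet its donor-only lifetime exceeds wild type's by a few tenths of a nanosecond, enough to cancel a real FRET signal.

Strain on the tag is a guess, and gross misfolding fits poorly with a receptor that works. The lifetime difference belongs to the construct, but even blaming the substituted residue goes beyond the evidence. Nor can that receptor tell you how many of your transporters, if any, will be affected.

You can design the plate without settling the mechanism. Give each GFP fusion wells with and without the partner, read together at identical settings. Calculate E = 1 − τDA/τD, taking τDA from the partner wells and τD from that variant's donor-only wells, both amplitude-weighted. Where a baseline differs, record an emission spectrum before using intensity ratios or calculating distances. Lay out all twelve mutants and the wild type in paired wells.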